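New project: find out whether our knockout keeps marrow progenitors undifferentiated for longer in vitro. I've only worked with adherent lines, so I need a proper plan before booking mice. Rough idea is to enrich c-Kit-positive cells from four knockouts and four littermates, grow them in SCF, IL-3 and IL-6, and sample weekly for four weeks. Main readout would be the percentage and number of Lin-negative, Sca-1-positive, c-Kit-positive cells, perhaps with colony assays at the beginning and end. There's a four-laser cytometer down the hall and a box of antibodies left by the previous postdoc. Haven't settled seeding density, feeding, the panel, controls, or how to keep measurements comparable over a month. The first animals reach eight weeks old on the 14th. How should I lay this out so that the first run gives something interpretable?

I would change the cytokines first. SCF with IL-3 for four weeks is essentially a mast cell recipe, and mast cells are lineage-negative, c-Kit-positive and often Sca-1-positive, so they could masquerade as persistent progenitors. Shorten that culture to 14 days and make colony formation a main readout.

1. Before the 14th, rehearse on spare wild-type marrow and titrate the inherited antibodies, checking tandem dyes for breakdown. You need lineage (CD3, B220, CD11b, Gr-1, Ter119) with matched isotype controls, c-Kit, Sca-1, FcεRIα in its own channel and a viability dye, ideally with CD150 and EPCR.
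2. Process sex-matched littermate pairs together, keeping mice separate. Enrich femur and tibia marrow with c-Kit beads, and record the starting LSK frequency.
3. Seed triplicate wells at 200,000 cells per mL in IMDM with 10% FBS, 50 ng/mL SCF and 10 ng/mL each of IL-3 and IL-6. Count and feed every two to three days, staying below a million per mL. The cells grow in suspension, so don't aspirate them, and record every split to calculate cumulative numbers.
4. For four weeks of maintenance, run a parallel serum-free arm in F-12-based polyvinyl alcohol medium with 100 ng/mL TPO and 10 ng/mL SCF on fibronectin. This works best from sorted stem cells and needs a pilot.
5. Analyse on days 0, 4, 7, 10 and 14, then weekly. Gate live singlets and exclude FcεRIα-positive and high side scatter cells before LSK, reporting the FcεRIα-positive fraction separately. Culture raises Sca-1, so don't trust it alone.
6. Keep reagent lots fixed, check settings with calibration beads, and include single stains, fluorescence-minus-one (FMO) controls and a thawed reference marrow aliquot each time. From the second week, mast cells can bind antibodies despite Fc block and look dimly lineage-positive against an FMO. For each genotype and time point, set that gate on a full stain with isotypes replacing the lineage antibodies. If it reads above the FMO, add heparin to every tube's block, titrated to reduce sticking without dimming true positives in fresh marrow.
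7. Plate duplicate methylcellulose dishes on days 0, 7 and 14, using about 1,000 cells initially and both 2,000 and 20,000 later. Score after 7 to 10 days, then replate.

Treat each mouse as one replicate. Four per genotype will reveal only large effects, so use this run to size the next.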